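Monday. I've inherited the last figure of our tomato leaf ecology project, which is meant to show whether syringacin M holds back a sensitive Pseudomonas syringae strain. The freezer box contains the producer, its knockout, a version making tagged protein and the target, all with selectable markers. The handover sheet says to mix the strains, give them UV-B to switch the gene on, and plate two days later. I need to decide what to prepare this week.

How would the protein reach the target? No dedicated lysis gene is known, so switching on expression may simply leave it inside the producers. I need a release step, followed by time for the survivors to grow. Drying the established mixture supplies that step, probably through cell death.

I'll pair the target 1:1 with producer or knockout, all washed and at OD600 0.01. Each paper disc gets 5 µL, on King's B topped with 0.5% agar containing 1 mM CaCl₂. After 16 hours at 28°C, half the discs go into an open dish in a sealed box with saturated MgCl₂, for 4 hours at room temperature. Then they go onto fresh overlays at 28°C until hour 48. I mustn't rinse them, or I could lose the freed protein.

The figure will show log10(target CFU with knockout / target CFU with producer) for dried and undried discs. Spare discs should show producers dropping about a hundredfold on drying. The evidence rests on one strain pair, so if nothing happens I'll blot cell-free washes for the tag.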